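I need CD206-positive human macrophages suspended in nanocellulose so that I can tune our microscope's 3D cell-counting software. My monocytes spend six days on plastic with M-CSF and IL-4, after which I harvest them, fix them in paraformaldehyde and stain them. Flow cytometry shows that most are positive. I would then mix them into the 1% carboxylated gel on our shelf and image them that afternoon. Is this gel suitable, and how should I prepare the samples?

Your carboxylated gel is suitable. The surface group matters when living monocytes must acquire CD206 from their surroundings without added cytokines. In that setting, phosphorylated fibrils tend to give about twice the positive fraction of carboxylated ones. Your cells have already differentiated and are fixed before they meet the gel, so it cannot change their expression. It only has to hold them still and let you see them.

1. Wash the stained cells in PBS to remove free antibody. Add a nuclear stain so that the software can find negative cells too, and protect everything from light.
2. Keep an aliquot for flow cytometry, which will give you a reference positive fraction for the same preparation.
3. Prepare control cells with the nuclear stain but no CD206 antibody. Include fixed, stained, unstimulated cells if you have them.
4. Count the cells and resuspend them in a small volume, so that adding them leaves the gel thick enough to prevent settling. Try two or three densities to find one at which neighbours are easily separated.
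5. Transfer the gel with a positive-displacement pipette and stir in the cells slowly, avoiding bubbles.
6. Spread each mixture in a glass-bottom well, include a well of gel alone to assess background, and cover the plate against drying.
7. Image one field twice, several minutes apart, to confirm that the cells stay in place.
8. Collect z-stacks at constant, unsaturated settings. Check whether the signal fades with depth, and restrict counting to the range where detection is reliable.
9. Set the positive threshold using the controls, then compare the automated counts with manual counts and the flow result.

If the counts disagree, look first at clumping, segmentation, thresholds and light scattering. There is no reason to buy a different gel to improve CD206 expression in these samples.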